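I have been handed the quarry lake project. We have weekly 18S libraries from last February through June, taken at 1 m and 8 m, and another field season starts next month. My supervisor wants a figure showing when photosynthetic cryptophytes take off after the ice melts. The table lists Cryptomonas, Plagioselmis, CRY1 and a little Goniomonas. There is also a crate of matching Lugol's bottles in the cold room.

My first thought was to delete CRY1 and Goniomonas and plot what remains. But cells without plastids apparently get filed under the photosynthetic genera too, and they may outnumber the algae before the bloom. I could end up dating the onset from a rise in heterotrophs.

So the figure has to come from that crate. I will check preservation, settle each sample, and count and size only cryptophytes with chloroplasts. Concentration times mean cell volume, summed across taxa, gives me a biovolume curve for each depth. Reads go in a separate panel.

For the coming season I will also freeze filters of fixed cells for CARD-FISH, labeling them with fluorescent CryptoB and CRY1 probes separately and scoring every positive cell for chloroplast autofluorescence. Colorless cryptophytes minus CRY1 will tell me how much deleting CRY1 leaves behind. A pigmented culture processed alongside will show whether the fluorescence survives.

The link between these cells and those genus names is only an inference from sparse evidence. My own counts will show whether such cells are common in this lake.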